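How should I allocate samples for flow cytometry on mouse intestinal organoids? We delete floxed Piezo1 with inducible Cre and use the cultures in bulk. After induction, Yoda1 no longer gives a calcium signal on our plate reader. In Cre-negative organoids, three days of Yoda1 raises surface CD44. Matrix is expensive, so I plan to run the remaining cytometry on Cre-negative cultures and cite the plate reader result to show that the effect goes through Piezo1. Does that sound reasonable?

Spend some of that matrix on deleted organoids given the full three-day treatment. Your plate reader reports minutes of channel activity, whereas days of exposure may let Yoda1 act in other ways.

Slow Yoda1 effects often disappear with Piezo1 loss, even at four days. Still, early transcripts can be clearly attenuated while later protein changes are only partly reversed. Evidence for persistence is thin and labs differ, so find out which applies to your organoids.

1. Give Cre-positive and Cre-negative cultures the same induction. Split each between several Yoda1 doses and time-matched vehicle, in at least three independent experiments. Compare baseline CD44 too.
2. Measure recombination and keep passages low. At each passage used, confirm that the calcium response is absent up to your top dose.
3. Check that ATP still raises calcium and that an unrelated stimulus, such as Wnt pathway activation, still raises CD44.
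4. Collect RNA after a few hours, and measure CD44 fluorescence on live single cells at three days, correcting for background.
5. For each endpoint, compute R = log(Yoda1/vehicle in deleted cultures) / log(Yoda1/vehicle in controls). Zero means the whole response needs Piezo1, and one means none does. Give an interval, since R becomes erratic when controls barely respond. Test the genotype-by-treatment interaction, matching by experiment.
6. Confirm with an independent knockdown. For the early RNA response, test calcium dependence with an intracellular chelator.

Make your claim where controls respond strongly and R is low, and assign Piezo1 only the share that deletion removes.

If CD44 still rises, that alone proves neither failed deletion nor off-target action. Bulk Cre induction can leave unrecombined cells, just as a CRISPR pool can retain functional ones. Grow clonal organoids, validate them as null, and repeat the treatment to separate those explanations. Whatever remains may not carry over to other agonists or mechanical stimulation.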